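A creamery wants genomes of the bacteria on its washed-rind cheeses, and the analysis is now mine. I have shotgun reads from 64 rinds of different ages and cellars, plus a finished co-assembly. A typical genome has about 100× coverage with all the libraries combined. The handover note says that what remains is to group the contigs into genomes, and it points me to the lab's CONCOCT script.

Contigs from one genome share the same expected split of reads across samples, even when individual counts are tiny. Mine will be tiny, at about 1.5× per rind. CONCOCT would add pseudocounts, take logarithms and fit Gaussians, which distorts profiles near zero. The sequencing is already paid for, so I'll model the counts as a multinomial mixture.

1. I'll count reads x_ij for each contig i over 1 kb in each rind j, without merging rinds.
2. I'll seed K clusters by hierarchically clustering the 20% of contigs with the most reads, using cosine distance.
3. I'll compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij in log space, then update weights π_k ∝ Σ_i q_ik and proportions a_kj ∝ Σ_i q_ik x_ij, normalizing each and repeating until convergence.
4. I'll choose K minimizing −2 log L + K(64+1) log N, for likelihood L and N contigs, and give each contig its likeliest cluster.

Species that rise and fall together may merge, as may strains. The advantage rests mainly on simulations and isn't seen everywhere, so I'll also run CONCOCT and compare single-copy-gene completeness and contamination.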